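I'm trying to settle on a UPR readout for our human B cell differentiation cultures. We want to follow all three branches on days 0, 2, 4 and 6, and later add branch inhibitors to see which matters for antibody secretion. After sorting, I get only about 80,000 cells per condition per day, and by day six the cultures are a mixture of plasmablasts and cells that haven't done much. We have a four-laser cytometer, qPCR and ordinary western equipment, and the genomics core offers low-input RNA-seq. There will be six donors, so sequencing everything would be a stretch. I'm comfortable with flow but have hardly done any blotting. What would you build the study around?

I'd build it around a small qPCR panel on sorted populations, supported by flow. That covers all three branches with your cell numbers, whereas westerns would consume whole samples and flow antibodies for PERK and ATF6 activity are unreliable.

On days 4 and 6, separate CD27-high CD38-high plasmablasts from the remaining cells, or changing proportions will look like UPR regulation. Sort 5,000 to 10,000 of each directly into lysis buffer, ideally during your existing sort, and take total live B cells earlier.

Measure spliced and total XBP1 plus DNAJB9 for IRE1, DDIT3 and TRIB3 for PERK, and HSPA5 and HERPUD1 for ATF6. These targets overlap, so check their branch dependence with your inhibitors. Use two reference genes verified as stable through differentiation. Spend the remaining cells on viability, division dye, differentiation markers and intracellular XBP1s.

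Pilot one donor, including four hours of 300 nM thapsigargin as a positive control. Then titrate 4µ8C, GSK2606414 and Ceapin-A7 around 10 µM, 100 nM and 5 µM respectively. Adding them on day 4 or 5 helps separate secretion from differentiation. Wash and replate equal numbers of live plasmablasts with inhibitor for a six-hour secretion ELISA, so death doesn't masquerade as reduced output. Run the whole panel with each inhibitor at that time, since prolonged GSK2606414 can also lower IRE1 phosphorylation, though this may not apply in B cells. If it reduces secretion, confirm with an unrelated PERK inhibitor.

Bank spare RNA throughout. If the panel is ambiguous, sequence both populations from the most informative day across all six donors, which takes only twelve libraries.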